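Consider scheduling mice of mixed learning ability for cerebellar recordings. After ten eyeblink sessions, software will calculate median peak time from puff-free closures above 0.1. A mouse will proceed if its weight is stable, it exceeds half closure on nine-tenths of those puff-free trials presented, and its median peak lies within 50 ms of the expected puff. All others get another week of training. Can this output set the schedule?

Timing is being scored across animals of unequal response strength, and scores can inherit such side differences. People who are easily distracted, for example, can seem better at learning to ignore distractions. With eyelids, small random movements exceed 0.1 and crowd a poor learner's record, making it appear badly timed.

That may well happen here, but any such mouse already fails the closure requirement and gets the same extra week. In mice that meet it, large responses dominate the median.

The standard output is therefore enough. After session ten, calculate the medians at the usual 0.1 threshold and apply the three criteria as written. Book recordings for the mice that pass, and a further week on the training rig for the rest.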